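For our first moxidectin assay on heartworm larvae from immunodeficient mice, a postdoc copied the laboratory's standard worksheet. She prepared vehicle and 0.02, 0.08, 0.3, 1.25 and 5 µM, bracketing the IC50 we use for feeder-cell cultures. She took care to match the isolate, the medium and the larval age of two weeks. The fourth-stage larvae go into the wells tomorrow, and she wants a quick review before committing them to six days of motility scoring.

These larvae grew in mice, whereas the worksheet was built for larvae grown in culture. Matching age does not match development, because cultured larvae are stunted even while active. Expect the mouse-reared IC50 to lie in the tens of micromolar, roughly two logs higher, so a series ending at 5 µM may show almost nothing.

Remake the dilutions as 0.3, 3, 10, 30, 60 and 100 µM. Look for precipitation in complete medium today, and include 200–300 µM only if it stays in solution. Treat concentrations as nominal, and match the vehicle to the highest solvent content. Because the expected shift rests on little evidence, include cultured larvae and compare their length and moulting too.

Model day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), with C the concentration. Responses that stay below 50% give only a lower bound, and a missing plateau makes the estimate approximate. A high value alone would not mean that the isolate is resistant.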